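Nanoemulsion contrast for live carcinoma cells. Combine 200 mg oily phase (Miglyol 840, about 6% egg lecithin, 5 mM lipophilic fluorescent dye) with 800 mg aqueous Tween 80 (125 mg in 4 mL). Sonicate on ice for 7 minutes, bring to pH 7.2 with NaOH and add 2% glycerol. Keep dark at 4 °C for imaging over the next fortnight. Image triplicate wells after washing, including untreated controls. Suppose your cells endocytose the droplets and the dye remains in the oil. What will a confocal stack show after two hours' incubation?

Let's start with whether cells imaged on day fourteen receive the same droplets as those imaged on day one. We have about 25 mg of Tween 80 and 12 mg of lecithin for roughly 190 mg of oil, enough to cover droplets of roughly 150 to 250 nm. That coating resists coalescence, while the oil's very low water solubility makes Ostwald ripening slow. Miglyol 840 also stays liquid at 4 °C, so there are no crystals to pierce neighbouring droplets. Growing from 200 nm to a micron would take about 125 droplets' worth of oil, which is unlikely to be common within a refrigerated fortnight.

Now we compare treated and untreated wells. Besides dye, the treated cells receive oil, surfactant and glycerol, and the untreated control cancels none of their effects. The glycerol brings the stock reasonably near isotonic, but about 2.5% Tween could damage membranes if applied neat. An ordinary dilution into medium, say a hundredfold or more, brings that to 0.025% or less, much of it bound to droplets. Over two hours, we would expect little injury or change in autofluorescence, so the untreated wells remain a fair background at identical settings.

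Those wells also cannot account for droplets stuck to the cell surface. However, washing should remove most of these Tween-coated droplets, and optical sections let us distinguish a residual rim from signal deeper in the cell.

We should therefore see bright fluorescent puncta in the cytoplasm across the interior slices, often concentrated around a dark nucleus, with only faint autofluorescence in the controls. The spots will mostly be endosomes and lysosomes holding droplets, so their apparent size is not the droplet size. With the dye retained in the oil, we expect little diffuse cytosolic or membrane staining, and the pattern should be similar throughout the fortnight.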